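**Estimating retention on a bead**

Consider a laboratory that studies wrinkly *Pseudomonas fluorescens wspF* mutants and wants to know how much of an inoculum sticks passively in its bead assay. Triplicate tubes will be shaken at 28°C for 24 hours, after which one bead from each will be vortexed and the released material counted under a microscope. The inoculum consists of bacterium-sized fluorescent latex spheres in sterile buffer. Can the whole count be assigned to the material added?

A total count describes one kind of particle when only that kind contributes to it. With living wrinkly mutants, this condition can fail. A shaken *wspF* culture can yield a substantial share of smooth colonies, as bench observation of a single clone indicates, and so colony types are scored in both inoculum and harvest when such cultures are used.

Here the inoculum is latex and the buffer is sterile. Nothing can acquire a suppressor mutation, and there is no bacterial stock in which smooth cells could be hiding. Every fluorescent sphere recovered belongs to the material added, and the usual total is the right measurement.

Vortex each bead in a known volume of buffer and count the spheres in a counting chamber. Multiply their concentration by the buffer volume to obtain spheres recovered per bead, then divide by the number added to the tube. If a million were added and 20,000 recovered, the recoverable fraction would be 2%. Report this fraction as the mean and standard deviation of the three tubes.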